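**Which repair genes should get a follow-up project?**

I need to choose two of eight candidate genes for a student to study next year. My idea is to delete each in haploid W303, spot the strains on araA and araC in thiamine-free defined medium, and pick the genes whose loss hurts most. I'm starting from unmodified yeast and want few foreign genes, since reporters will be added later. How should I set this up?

Make the deletions in a parent carrying integrated human adenosine kinase and deoxycytidine kinase. Those two sensitise W303 on your medium, so the familiar hENT1 transporter would be an unnecessary third gene.

Your ranking depends on dose, so calibrate it yourself. Grow threefold dilutions of plain W303, that parent and its Pol δ proofreading mutant for five days on DMSO and about 10–400 μM of each drug. Screen at a concentration that inhibits the mutant but spares the parent, and at a higher one. Give your student the two most sensitive deletions whose kinase blots match the parent's.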